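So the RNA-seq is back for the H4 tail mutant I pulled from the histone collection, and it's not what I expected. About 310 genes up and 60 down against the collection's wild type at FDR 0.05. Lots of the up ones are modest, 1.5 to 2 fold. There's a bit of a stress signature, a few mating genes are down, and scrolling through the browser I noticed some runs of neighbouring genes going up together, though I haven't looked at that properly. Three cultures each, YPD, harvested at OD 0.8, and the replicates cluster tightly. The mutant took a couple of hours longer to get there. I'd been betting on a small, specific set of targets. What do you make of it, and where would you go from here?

My first suspicion is that the mutant carries an extra chromosome. A disomy in a haploid would give a few hundred genes up by as much as twofold, runs of neighbours, slow growth and a stress signature. Histone mutants are prone to aneuploidy, and cultures from the same stock would still cluster tightly.

Before interpreting the list, plot log2 fold change against position for all expressed genes and take the median per chromosome. A whole chromosome shifted towards +1 means disomy, with a smaller shift suggesting a mixed population or an extra copy in a diploid, while a sharply bounded block suggests a segmental duplication. Look especially at whichever chromosome carries the mutant histone gene (XIV if it's at HHF2), since extra dosage can be selected for. Confirm with low coverage DNA sequencing or qPCR on both arms, including the wild type. Collection strains can also become diploid while keeping even coverage and still mating, so check DNA content by flow cytometry before any cross.

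If the runs instead sit within about 20 kb of many chromosome ends, the likely cause is loss of Sir silencing, which depends on the H4 tail, particularly residues 16 to 20. That could also explain the mating genes, because derepressing HML and HMR makes a haploid behave like an a/alpha diploid. Look for transcripts from the opposite mating type and do a quick mating test. You could well have both this and a disomy.

The stress signature is probably mostly secondary to slow growth. Compare it with the published environmental stress response genes, and be wary of calling any overlap a target.

Even if the strain is euploid, it could carry a second mutation, so integrate the allele into a fresh haploid before attributing targets to it. Build a wild type the same way, verify ploidy and copy number in two or three independent isolates, freeze them early and use those as your replicates. If the original is aneuploid, dropping the affected chromosome and renormalising gives you a preview, but won't remove its indirect effects. If the changes recur in the new isolates, compare mutant and wild type in a sir2 deletion background to find what is independent of silencing, then follow up those genes by ChIP. Your small, specific set may still be in there.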